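Several forms of the water contaminant microcystin each lack one methyl group, at different positions. Some share their mass, retention time and routinely monitored fragments, so an assay for one also counts the others. In general, a measurement assigns everything that it cannot resolve to the species being sought.

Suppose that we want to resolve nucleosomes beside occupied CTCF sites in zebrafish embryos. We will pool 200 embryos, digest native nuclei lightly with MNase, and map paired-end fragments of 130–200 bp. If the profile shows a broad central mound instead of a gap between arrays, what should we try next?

The length window, like the mass, may admit several species. In mammalian cells, bound CTCF sites can yield fragments of about 122–137 bp, so bound factor may be inflating the nucleosome count and filling the gap. Laboratories disagree, and in fish this is only a suspicion.

Test it by plotting fragment length against distance from the motif. Profile flanking nucleosomes above the central cluster's size range, starting at 162–188 bp. Omit the canonical 138–161 bp class, and follow 122–137 bp separately.

A gap obtained this way still rests on length, and could conceal fragile nucleosomes. Before naming the central particle, perform CTCF ChIP on matched embryos and H3 ChIP after light and heavier digestion. Central H3 that declines with digestion would suggest fragile nucleosomes.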